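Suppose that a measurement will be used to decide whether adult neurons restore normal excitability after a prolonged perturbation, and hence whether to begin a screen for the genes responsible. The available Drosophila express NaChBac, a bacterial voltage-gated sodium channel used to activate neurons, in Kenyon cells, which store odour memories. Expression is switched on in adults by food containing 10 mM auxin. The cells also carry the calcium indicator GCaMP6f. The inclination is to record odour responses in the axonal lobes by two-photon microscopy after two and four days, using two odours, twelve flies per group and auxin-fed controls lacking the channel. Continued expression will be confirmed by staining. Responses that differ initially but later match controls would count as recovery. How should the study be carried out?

Auxin could affect physiology by itself, but the controls receive the same food, so this is largely covered. Loss of the channel could mimic recovery, and staining addresses that reasonably well. Neither control establishes that the cells have settled into a stable state by day four.

NaChBac will probably still be accumulating over those days while the neurons adjust to it. It opens at relatively negative voltages and inactivates far more slowly than the native sodium channel, Para. The resulting long depolarisations can initially increase calcium entry, but they can also inactivate Para, and the cells may reduce their production of it. Fast spikes could then progressively fail. Axonal responses might therefore be high on day two, pass through the control level around day four, and fall below it afterwards. With two time points, that decline would look exactly like successful compensation, and a screen could end up selecting genes that modify silencing.

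The indicator adds a related ambiguity. GCaMP6f reports calcium summed over time and, in the lobes, over many axons. A few prolonged depolarisations could give the same signal as normal spike trains. Stronger feedback inhibition from the APL neuron could likewise reduce odour responses without restoring intrinsic excitability. Using two odours does not separate these possibilities, since both depend on the same cells and circuit.

A temporary or superficial match is a serious risk, although its timing cannot be predicted confidently. The study should run as a longer time course, with separate groups at about one, two, four, six and eight days and age-matched, auxin-fed controls throughout. Recovery should mean that responses stay within a predefined margin of controls at successive late times, since a nonsignificant difference with twelve flies is weak evidence. At the apparent recovery point, use whole-cell recordings to check spike shape and firing in response to injected current. The screen should begin only if the return persists and the cells fire normally.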